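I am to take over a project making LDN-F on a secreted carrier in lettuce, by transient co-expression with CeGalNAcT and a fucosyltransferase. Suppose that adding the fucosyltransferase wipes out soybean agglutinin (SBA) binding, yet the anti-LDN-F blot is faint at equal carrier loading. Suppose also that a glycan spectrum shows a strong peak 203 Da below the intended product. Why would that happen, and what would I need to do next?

A gap of 203 Da fits one missing GalNAc. SBA needs that residue exposed, so a branch without it would look just as blank as finished LDN-F. I would have no grounds for calling the conversion complete.

This pattern is known in wild-type Nicotiana benthamiana with kappa-5 and CeGalNAcT, where the hybrid sialTnFucT9a makes limited LDN-F and substantial fucosylated terminal GlcNAc. The construct sets the balance there, but the reason is unsettled. It could be enzyme specificity, expression level or Golgi targeting, and it is unknown whether GalNAc is never attached or later removed. In lettuce, the same side product is a possibility that I must test.

First, I would try Schistosoma mansoni FucTD or FucTE beside the current construct. They give mostly LDN-F without detectable side product in that benthamiana system, though my host and carrier could behave differently. My starting conditions would be a final optical density of 0.1 to 0.5 for each Agrobacterium culture and apoplast harvest after five to six days. A control without added fucosyltransferase would go through everything.

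Second, I would coat plates with 10 µg/mL protein, screen with 5 µg/mL SBA, and blot with antibody 290-2E6.

Third comes the deciding measurement. I would release glycans from purified carrier, attach anthranilic acid, and collect negative-ion MALDI-TOF spectra before and after combined β-N-acetylglucosaminidase and β-N-acetylhexosaminidase treatment. Mass alone leaves some structures ambiguous, so I need to see whether the lighter peak resists digestion, as fucosylated GlcNAc does. If the cores carry xylose and fucose, I should look at m/z 1657 for that product and 1860 for LDN-F.

If I find neither, I will check carrier loading and transferase activity. If the resistant lighter peak is substantial, I will describe that preparation as a mixture. I will keep a construct for which LDN-F dominates and the lighter peak is absent, and follow its later batches by lectin and blot.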